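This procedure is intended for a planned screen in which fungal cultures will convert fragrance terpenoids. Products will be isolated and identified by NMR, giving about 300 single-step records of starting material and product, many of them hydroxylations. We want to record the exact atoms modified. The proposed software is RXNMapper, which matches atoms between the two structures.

1. Run RXNMapper and maximum common substructure (MCS) alignment, which overlays shared skeletons, on about 100 pairs, including hydroxylations. In the mammalian database MetaQSAR, they match experts exactly in about half and two thirds of reactions, respectively. That gap is unconfirmed for fungi, but would mean extra misplaced sites.
2. Inspect disagreements to locate the fault. If they are rare, keep RXNMapper, though both can miss.
3. If correct maps give unsuitable labels, revise the labelling rules.
4. If only MCS maps correctly, adopt it.
5. If both fail, try adding missing co-reactants, then hand-label remaining failures.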